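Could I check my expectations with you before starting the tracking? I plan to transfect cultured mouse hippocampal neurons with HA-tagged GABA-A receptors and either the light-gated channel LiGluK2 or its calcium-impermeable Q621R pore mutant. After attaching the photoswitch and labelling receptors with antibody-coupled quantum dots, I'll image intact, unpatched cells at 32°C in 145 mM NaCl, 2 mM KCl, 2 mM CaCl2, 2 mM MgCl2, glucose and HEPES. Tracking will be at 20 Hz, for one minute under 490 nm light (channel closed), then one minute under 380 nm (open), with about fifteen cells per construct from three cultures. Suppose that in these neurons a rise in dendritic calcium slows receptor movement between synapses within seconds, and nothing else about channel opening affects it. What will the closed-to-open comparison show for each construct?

I'd expect receptors to slow with LiGluK2, and probably with Q621R too, though perhaps less. The mutation stops calcium passing through that pore, but sodium still enters. Your cells aren't clamped, and the bath has 2 mM calcium with no blockers, so a minute of opening should depolarize them, trigger firing and admit calcium through voltage-gated channels. The mutant conducts less, so how much it slows them depends on expression, but even modest current can excite these neurons. Slowing in both therefore wouldn't argue against calcium. I'd image dendritic calcium with a red indicator, and repeat both constructs with tetrodotoxin plus voltage-gated calcium channel blockers, where only LiGluK2 should still slow receptors.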